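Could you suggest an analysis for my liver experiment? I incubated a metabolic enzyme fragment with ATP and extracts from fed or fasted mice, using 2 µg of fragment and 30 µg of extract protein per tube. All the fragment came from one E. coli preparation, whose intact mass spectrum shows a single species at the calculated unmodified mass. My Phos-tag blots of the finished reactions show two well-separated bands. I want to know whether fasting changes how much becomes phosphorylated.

A quick endpoint reading would overcredit the liver extracts if some fragment had already been phosphorylated inside E. coli. That would also shrink the fold difference between groups. However, each phosphate adds about 80 Da, and your preparation shows only the unmodified mass. You can therefore score the endpoints directly and keep using this stock.

1. Choose an unsaturated exposure with fed and fasted samples on the same blot.
2. Subtract local background and divide the upper band's intensity by the sum of both bands. This gives the net fraction phosphorylated in each tube.
3. Use an ordinary gel to verify comparable loading and rule out breakdown of the fragment.
4. Confirm on a spare aliquot of product that phosphatase removes the upper band.
5. Average any technical repeats, then compare the groups with each mouse as one replicate.

Report the difference with a confidence interval. It tells you whether fasting changes the balance of kinase and phosphatase activity toward this fragment, although it cannot say which enzyme is responsible.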